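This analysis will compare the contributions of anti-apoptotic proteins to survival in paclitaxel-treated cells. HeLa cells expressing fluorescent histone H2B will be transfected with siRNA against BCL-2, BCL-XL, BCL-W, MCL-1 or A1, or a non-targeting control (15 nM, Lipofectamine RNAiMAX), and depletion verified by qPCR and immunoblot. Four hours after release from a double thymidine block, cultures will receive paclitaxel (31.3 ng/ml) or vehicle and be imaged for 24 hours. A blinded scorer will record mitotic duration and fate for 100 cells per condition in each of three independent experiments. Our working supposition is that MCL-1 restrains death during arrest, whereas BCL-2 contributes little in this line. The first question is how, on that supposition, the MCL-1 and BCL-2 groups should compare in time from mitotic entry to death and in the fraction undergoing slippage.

The readout follows chromatin from mitotic condensation to either apoptotic fragmentation or decondensation without division. These fates compete, so faster death leaves less opportunity for slippage even if the slippage machinery is unchanged.

Knockdown toxicity could imitate reduced survival during arrest, particularly since some cells depend on MCL-1 without any drug. However, it would have to kill cells within hours of mitotic entry or substantially disturb division, and the vehicle-treated knockdowns would reveal either. Timing from mitotic entry also excludes earlier deaths, whose main effect would be to remove sensitive cells and understate the difference. Toxicity is therefore unlikely to mislead here.

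A second concern is that MCL-1 is degraded during arrest anyway, potentially masking its depletion. That loss takes hours, however, so starting with much less should still bring death forward. If MCL-1 offered no protection, verified depletion would leave death times matching the non-targeting control.

On the stated supposition, MCL-1-depleted cells should die sooner after mitotic entry and slip less often than BCL-2-depleted cells, which should resemble the control. Time to death should be the clearer distinction. HeLa cells already tend to die during sustained arrest, so the reduction in slippage may be small or undetectable if few control cells slip.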